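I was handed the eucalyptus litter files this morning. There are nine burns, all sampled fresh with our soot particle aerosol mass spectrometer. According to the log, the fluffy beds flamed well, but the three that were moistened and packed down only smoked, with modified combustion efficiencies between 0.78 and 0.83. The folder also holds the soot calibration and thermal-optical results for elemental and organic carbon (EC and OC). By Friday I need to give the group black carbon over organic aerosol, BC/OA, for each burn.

Those packed beds make my choice of ions the big decision. With so much organic matter present, the laser can apparently make char of its own, and an all-cluster total could be an order of magnitude high. My habitual C₁⁺–C₅⁺ range would keep the biggest false contribution, C₅⁺. I will use C₁⁺–C₄⁺ for all nine.

That means redoing the relative ionization efficiency with those four ions and tying C₁⁺ to C₃⁺ by the calibration ratio. BC is then their nitrate-equivalent sum divided by that efficiency and by the collection efficiency. I must pair it with concurrent laser-on OA, since laser-off values could push the ratio up.

I will still fit out to C₂₅⁺, resolving C₅⁺ from its organic neighbor at m/z 60, and plot the share above C₄⁺ against combustion efficiency. If it nears 0.9 for the packed beds, I will suspect charring.

The cutoff is not widely tested, so I want both versions of BC/OA beside EC/(1.8 × OC), with adsorbed vapor subtracted. I expect only the short sum to match throughout.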